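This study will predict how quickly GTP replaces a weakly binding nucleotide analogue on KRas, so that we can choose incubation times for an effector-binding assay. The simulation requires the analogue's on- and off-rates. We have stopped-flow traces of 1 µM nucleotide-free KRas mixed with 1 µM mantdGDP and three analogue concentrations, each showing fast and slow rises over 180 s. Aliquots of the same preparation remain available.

Before simulating exchange, we will record 180 s without analogue and fit one-step binding by numerical integration. A rise beyond the expected hyperbolic tail would suggest slowly converting, non-binding KRas, an inferred pool that can be about a quarter of the protein. Counting it as analogue release could distort both rates and our incubation times. If that rise appears, we will add a reversible conversion, initially at equilibrium, to the two binding reactions. We will fit all traces together and simulate only with constants that also reproduce the analogue-free control.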